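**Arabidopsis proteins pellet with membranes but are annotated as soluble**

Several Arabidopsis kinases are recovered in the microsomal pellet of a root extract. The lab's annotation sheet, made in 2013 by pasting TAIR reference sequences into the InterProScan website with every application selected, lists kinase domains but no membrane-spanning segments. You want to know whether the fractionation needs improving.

**Likely cause.** Check the annotation before changing the preparation. Around 2013, the website could omit transmembrane predictions without warning when a query exactly matched a UniProt entry, an omission attributed to licensing. TAIR proteins commonly have identical UniProt entries. Normal domain hits and ticked application boxes do not establish that TMHMM ran.

**Remedy.** Mark the negatives "undetermined", then run TMHMM and SignalP directly on the original sequences. If you must use InterProScan, disable precalculated lookup. Failing that, make one conservative substitution in a working copy, away from the termini, hydrophobic stretches and catalytic motifs. Record it and use that copy for nothing else. Renaming the sequence will not help.

**Interpretation.** Compare both ends with homologs to exclude truncation, and check whether any N-terminal helix is a signal peptide. Restore "predicted soluble" only for complete sequences in which an actual run finds no anchor.

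**Confirmation.** The evidence for this fault is limited, and versions may differ. Submit a known UniProt membrane protein both unchanged and with one substitution. Helices appearing only in the altered copy show that your service is affected.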